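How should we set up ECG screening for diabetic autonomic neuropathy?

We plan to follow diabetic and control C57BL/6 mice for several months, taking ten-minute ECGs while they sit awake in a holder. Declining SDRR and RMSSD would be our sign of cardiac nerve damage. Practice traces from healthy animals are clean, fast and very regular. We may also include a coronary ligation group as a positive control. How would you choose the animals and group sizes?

Fast, regular traces probably arise because restraint pushes C57BL/6 mice towards sympathetic predominance. Little variability remains for disease to remove, and even a large infarct can go undetected. C57BL/6 × 129 F1 hybrids begin with three to four times as much and can lose about 60–80% after infarction.

That evidence is narrow, other laboratories report mixed findings, and extending it to diabetes is an assumption. Let a pilot in your own holder decide the strain.

1. Obtain hybrids such as B6129SF1/J, of both sexes and three to six months old, plus a few C57BL/6 mice. Avoid pure 129 mice for ligation because they are prone to ventricular rupture.

2. Acclimatise them as you intend to in the main experiment, then record for ten minutes. Adopt the hybrids only if their SDRR and RMSSD are severalfold higher. This is the decisive step, since neither habituation nor telemetry is a proven fix for C57BL/6.

3. Record before and ten minutes after intraperitoneal atropine at 0.5 mg/kg plus propranolol at 1 mg/kg. The strain gap should vanish if it is autonomic. RMSSD roughly halves in either background, so that alone does not show suitability.

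4. Confirm that your diabetes model works in hybrids. Size the groups from the pilot's spread, assuming a considerably smaller decline than infarction produces.

5. For the positive control, expect about half to die. Allow 2.5 males or two females per survivor, and estimate diabetic losses separately.

6. Compare ligated animals with shams on days 3, 7, 14 and 28. Skip day 1, when surgery and buprenorphine interfere. Compare diabetic animals with age-matched controls of the same background.

7. Report heart rate, but do not read a steady rate as evidence of healthy nerves. After infarction, for example, intrinsic slowing may conceal sympathetic acceleration.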